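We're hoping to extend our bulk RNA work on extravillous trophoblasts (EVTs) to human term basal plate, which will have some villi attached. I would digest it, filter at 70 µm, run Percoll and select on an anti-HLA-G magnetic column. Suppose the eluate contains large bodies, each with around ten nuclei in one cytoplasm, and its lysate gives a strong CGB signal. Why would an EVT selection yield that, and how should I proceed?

Separate those bodies from the mononucleated cells before assigning any CGB to EVTs. They are probably syncytiotrophoblast fragments. Such fragments are rich in CGB transcripts and can come through straining, Percoll and HLA-G selection of first-trimester villi, though you'll need to confirm their identity in term tissue.

Why they are retained is unsettled. Syncytiotrophoblast can stain weakly with anti-HLA-G, so the antibody may capture it. That staining could also be background, with large, sticky pieces lodging in the column or binding beads nonspecifically. I therefore wouldn't count on a new antibody to solve it.

Score about 600 objects in a Hoechst-stained sample to estimate their frequency, keeping clumps in a separate tally. Then use a pipette under the microscope to collect large bodies and small single cells into different tubes. Run qPCR on both and on whole eluate, expecting high CGB in syncytium and high HLA-G and MMP2 in EVTs. CSH1 and PSG expression won't settle it, because EVTs can express those too.

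If the bodies distort your readout, add size separation. When there are too many to pick, try a strainer near 20 µm and recount both populations.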